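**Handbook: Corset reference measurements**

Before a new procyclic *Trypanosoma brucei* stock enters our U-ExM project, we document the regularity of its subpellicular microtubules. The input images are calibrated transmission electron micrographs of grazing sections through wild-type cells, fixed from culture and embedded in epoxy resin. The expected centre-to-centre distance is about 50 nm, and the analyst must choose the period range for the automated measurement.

1. Check the preparation, because swelling in a gel can invalidate predicted spacings. After U-ExM, corsets show about 300 nm periods, apparently sixfold, despite other landmarks indicating about 4.7-fold, and therefore need a broad search first. These resin-embedded cells were never expanded, so the EM reference applies directly.
2. Set the usual window around 50 nm, such as 40–60 nm, to allow ordinary variation.
3. Overlay a few detections to confirm that they follow microtubules.
4. Run the batch and report distances using the microscope calibration, since no expansion factor is involved.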